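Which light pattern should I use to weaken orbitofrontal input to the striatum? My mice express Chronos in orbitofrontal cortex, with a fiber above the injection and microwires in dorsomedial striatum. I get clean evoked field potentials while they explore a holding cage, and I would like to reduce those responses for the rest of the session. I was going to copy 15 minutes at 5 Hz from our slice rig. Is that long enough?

Expect almost no change. Slice protocols work in some awake preparations, but in this pathway both 5 Hz and theta-burst tend to leave responses near control levels. Five minutes at 60 Hz can depress them strongly.

Evidence is limited and labs disagree, so test these candidates yourself, alongside time-matched mice receiving only test pulses. Probe at 0.2 Hz for 30 minutes before and after induction. Express amplitudes as percentages of baseline, average electrodes within each mouse, and subtract the controls' change to remove drift. Choose using that difference and its confidence interval.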